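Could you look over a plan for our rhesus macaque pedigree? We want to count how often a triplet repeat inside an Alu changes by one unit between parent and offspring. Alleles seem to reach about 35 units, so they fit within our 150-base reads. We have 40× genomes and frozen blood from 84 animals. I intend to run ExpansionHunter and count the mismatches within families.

Many of those mismatches could be calling errors. A 105-base allele with 15 bases required on each side gets only about 20 × (150 − 105 − 30)/150 spanning reads, which is two, and Alu flanks reduce that further. At a similar human repeat, standard callers can disagree with long reads in most carriers of longer alleles. Your rate may differ, but the geometry is the same.

Extract DNA from all 84 animals and sequence long-read amplicons, including from apparent homozygotes, which may hide a missed allele. Keep the genomes for tracing SNP haplotypes through the pedigree.

Run long-range PCR from unique macaque sequence outside the Alu, and record the gel bands. Aim for about 3,000 nanopore reads through the repeat per animal, although the minimum is unknown. Use one basecalling model, then genotype with TRGT using fixed boundaries.

Inspect the reads behind every apparent mutation, since PCR stutters and favors short alleles. Nanopore counts can remain offset at any depth, so size a subset by capillary fragment analysis before treating one-unit differences as exact.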